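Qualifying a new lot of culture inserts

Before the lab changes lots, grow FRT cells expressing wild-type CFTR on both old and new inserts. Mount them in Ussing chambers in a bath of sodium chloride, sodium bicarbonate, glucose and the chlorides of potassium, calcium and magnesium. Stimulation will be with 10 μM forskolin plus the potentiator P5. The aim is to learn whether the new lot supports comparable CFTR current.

1. Confirm which CFTR the cells express. Phosphate-free baths like this one reduce the stimulated current of corrector-rescued F508del-CFTR. These cells carry wild-type, whose current does not detectably change under this strong stimulation.
2. Prepare the bath as written, since it is adequate here.
3. Record both lots in one session to limit day-to-day variation.
4. Stimulate, wait for a plateau, and add CFTRinh-172, because the resulting fall identifies the CFTR current.
5. Compare those currents directly, and accept the new lot if they agree within the lab's normal tolerance.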